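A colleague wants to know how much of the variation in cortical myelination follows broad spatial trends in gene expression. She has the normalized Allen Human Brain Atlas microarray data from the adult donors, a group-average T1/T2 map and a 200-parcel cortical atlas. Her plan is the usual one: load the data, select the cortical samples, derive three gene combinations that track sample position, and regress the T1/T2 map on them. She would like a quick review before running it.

Derive the gradients from the whole brain, and move the selection of cortical samples to after the scores have been computed. The rest of the plan can stay.

Selecting cortex first is tempting because the subcortex, brainstem and cerebellum differ so much in expression that they seem certain to overwhelm the model. However, partial least squares (PLS) estimates its gene weights from whichever samples it is given. Removing those structures changes the weights, and therefore changes the gradients inside the cortex too. In this atlas, the resulting gradients explain T1/T2 myelination less well than those fitted on the whole brain. The same holds for aerobic glycolysis and the first principal component of expression.

The revised sequence is as follows.

1. Build the sample-by-gene matrix from all structures, and a matching table of each sample's x, y and z coordinates. Check that the loading script does not silently discard samples that fall outside the cortical parcels.
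2. Fit PLS with expression as the predictors and the coordinates as the responses, using three components. The T1/T2 map is not an input here.
3. Compute the expression score of every sample on each component.
4. Now select the cortical samples, keeping their scores as they are, without refitting.
5. Interpolate each of the three scores onto the cortical surface.
6. Average the scores and the T1/T2 map within the same 200 parcels.
7. Regress parcel T1/T2 on the three gradients in a single model, and report the variance explained.

When writing up, she should avoid presenting a good fit as proof that myelination follows developmental axes. That is one possible explanation, but the extra samples and stronger tissue contrasts might instead stabilize the weights and favor myelin genes. Her choice of samples is the same in both cases. With the cortical filter moved to step 4, the plan is ready to run.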